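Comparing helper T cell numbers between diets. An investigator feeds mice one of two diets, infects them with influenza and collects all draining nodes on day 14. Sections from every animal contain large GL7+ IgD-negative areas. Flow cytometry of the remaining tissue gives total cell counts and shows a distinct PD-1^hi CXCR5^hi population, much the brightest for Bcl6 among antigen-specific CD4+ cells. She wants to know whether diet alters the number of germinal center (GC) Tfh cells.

Such profiles arise through two phases of differentiation. Dendritic cells prime T cells and induce moderate Bcl6, after which interactions with B cells drive some to the much higher level typical of GCs.

High PD-1 and CXCR5 can precede that second phase. The surface gate therefore misleads around days 6–7 of influenza infection, when it contains cells although GCs have yet to develop. Here, however, every node was taken near the usual peak and contains GCs, and the gated cells are suitably bright for Bcl6. The conventional gate is appropriate.

The investigator should draw one PD-1^hi CXCR5^hi boundary for both diets within the antigen-specific CD44^hi CD4+ population. She then multiplies the gated fraction of live cells by the live cell count, accounting for tissue set aside, and compares groups with the mouse as the unit of replication. The result can be reported as GC-Tfh number.

Published experience of how Bcl6 follows this gate is uneven, so she should check her existing histograms for each diet as she gates.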